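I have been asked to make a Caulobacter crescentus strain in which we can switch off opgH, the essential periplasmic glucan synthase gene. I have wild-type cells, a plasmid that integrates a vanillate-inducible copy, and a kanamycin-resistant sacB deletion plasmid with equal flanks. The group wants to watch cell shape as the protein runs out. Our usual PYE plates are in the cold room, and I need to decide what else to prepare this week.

The main thing I need is M2G. I would normally use those PYE plates and trust the induced copy, but this construction can fail in PYE even though the finished strain grows normally there with vanillate. PYE has low osmolarity, which is when periplasmic glucans protect the envelope, and cells with altered OpgH levels may not survive transformation and selection in it. That explanation is unproven, since M2G also changes nutrients and growth rate, so I won't assume salted PYE would do.

I will work at 30°C.

1. I will autoclave agar in water for 1.5% final, cool it, and add 6.1 mM Na2HPO4, 3.9 mM KH2PO4, 9.3 mM NH4Cl, 0.5 mM MgSO4, 0.5 mM CaCl2, 10 µM FeSO4-EDTA and 0.3% glucose. I need liquid medium too.
2. I will introduce the inducible copy and then the deletion plasmid. Because I don't know which stage is sensitive, recovery, integrant selection, outgrowth, sucrose counterselection and patching all get M2G with 0.5 mM vanillate.
3. I will budget three to five days per plating.
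4. I will test about 24 sucrose-resistant, kanamycin-sensitive colonies by PCR from outside the flanks. No hits would put the deletion frequency below about 12%, and I would recheck the medium and complementation before picking more.
5. I will confirm vanillate dependence by spot dilution and microscopy. Induced cells should look normal, while washed cells should bulge near the stalked pole after about five hours in plain PYE.

The imaging can then be done in either medium. Maintenance cultures always need vanillate, because depletion is lethal in M2G too. On the strain record, I will write that anyone adding another construct should go back to M2G with inducer.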